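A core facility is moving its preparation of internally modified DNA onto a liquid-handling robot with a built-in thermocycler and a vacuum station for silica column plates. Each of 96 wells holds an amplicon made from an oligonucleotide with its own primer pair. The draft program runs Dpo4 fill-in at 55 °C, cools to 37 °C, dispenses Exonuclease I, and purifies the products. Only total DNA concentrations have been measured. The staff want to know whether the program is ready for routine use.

Add a column-plate purification immediately after fill-in, and supply magnesium-containing buffer at 1X before dispensing the exonuclease.

**1. What does the added purification prevent?**

It prevents primer extension by removing Dpo4 and dNTPs. In the draft program, cooling stabilizes short matches between leftover primers while the polymerase is still active. Any pairs it extends become duplexes, which a single-strand nuclease leaves behind. Faster dispensing does not guarantee that digestion comes first, and a short heat pulse will not inactivate thermostable Dpo4.

**2. Which wells could follow the original program?**

Only wells whose PCR products show no primers on a sensitively stained denaturing gel qualify. Total DNA concentration does not reveal this, so for now every well needs the purification.

**3. How should the staff validate the change?**

They should run native and denaturing gels on material taken before and after digestion. Loss of primer is insufficient, because a new band between primer and amplicon suggests dimers. Evidence for the problem is limited, and severity probably varies with primer amount and complementarity, so one clean well cannot vouch for the plate.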